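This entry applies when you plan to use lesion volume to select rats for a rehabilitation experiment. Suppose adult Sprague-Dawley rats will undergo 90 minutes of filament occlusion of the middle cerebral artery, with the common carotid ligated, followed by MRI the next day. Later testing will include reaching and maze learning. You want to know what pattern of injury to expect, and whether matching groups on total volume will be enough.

The usual approach is to match on total volume alone, but this hides damage outside the intended territory, and hippocampal injury could affect maze learning. In young male Charles River C57BL/6 mice occluded for 60 minutes, closing the common carotid, even temporarily, can also infarct the posterior cerebral artery territory and roughly double the lesion. Results differ between labs even in mice. For rats occluded for 90 minutes, treat this as a risk whose frequency and size you must measure.

Have a blinded reader score about 20 scans for hippocampal and thalamic infarcts, separately from total volume, and account for early deaths and exclusions. If none appear, retain the surgery and keep monitoring, because a low rate remains possible.

In those mice, the remedy is an open carotid, a 1.5 mm filament coating, and a temporary pterygopalatine artery tie to keep ischemia deep. Neither that coating length nor the benefit can be assumed for rats. If posterior infarcts appear, run a randomized pilot of the approach with a short-coated filament sized for rats. Change over only if they become rarer and cortical flow still falls by more than 80%.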